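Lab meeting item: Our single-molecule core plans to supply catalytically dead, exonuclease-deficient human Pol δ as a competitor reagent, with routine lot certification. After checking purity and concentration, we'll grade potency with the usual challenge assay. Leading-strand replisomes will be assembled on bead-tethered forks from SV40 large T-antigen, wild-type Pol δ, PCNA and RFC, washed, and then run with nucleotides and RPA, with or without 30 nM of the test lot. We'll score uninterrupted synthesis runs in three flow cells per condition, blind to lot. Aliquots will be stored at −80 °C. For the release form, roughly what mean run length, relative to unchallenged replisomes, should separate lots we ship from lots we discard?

A cutoff only makes sense if a good lot shortens the runs, so start with how it would do that. Dead-polymerase challenges work when the competitor can enter a working replisome, or compete with active polymerase for a vacated primer end. In the T7 and E. coli systems, extra binding sites on the helicase or clamp machinery recruit incoming polymerases and promote exchange.

Your replisome has no comparably established route for displacing a working polymerase. Human Pol δ holds PCNA rather loosely and, as I recall, dissociates readily, so long products generally depend on repeated binding. But you wash away free wild-type Pol δ and add back only nucleotides and RPA. In the unchallenged flow cell, a run therefore ends when the resident polymerase leaves. In the challenged cell it ends at the same moment, after which the dead enzyme occupies a primer end that was not going to be extended anyway. An excellent lot and a denatured lot could give the same run length.

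Could the competitor bind a spare PCNA site or T-antigen and actively evict the resident enzyme? That is possible, but nothing stated shows that it happens at 30 nM, and a release specification cannot assume it. Residual wild-type enzyme might allow some reloading, but then apparent potency would depend on wash efficiency. Blinding and three flow cells cannot supply a missing signal, while purity and concentration do not establish binding activity.

I would expect a ratio near 1 for both good and bad lots, so any run-length cutoff risks discarding good material or certifying inactive protein. Leave it off the form. Instead, titrate each lot against a fixed concentration of free wild-type Pol δ in a primer-extension assay on PCNA-loaded DNA, where the two must compete, and set the release limit from the inhibition curves of a reference lot and a heat-inactivated aliquot.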